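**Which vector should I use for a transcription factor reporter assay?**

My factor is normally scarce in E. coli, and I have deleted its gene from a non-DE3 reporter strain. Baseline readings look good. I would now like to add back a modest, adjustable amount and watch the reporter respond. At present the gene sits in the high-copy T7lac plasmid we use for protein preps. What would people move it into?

A quick verdict of "no T7 polymerase, so no induction" could make you discard a usable plasmid. High-copy T7lac constructs can respond to IPTG in such hosts and exceed a scarce factor's native abundance. Put yours straight into the strain. Try 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM, harvest at one density, and choose your dose from an immunoblot normalized to total protein. Use empty vector as your negative control. The evidence is limited, so subclone if your blot shows no protein or no response.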